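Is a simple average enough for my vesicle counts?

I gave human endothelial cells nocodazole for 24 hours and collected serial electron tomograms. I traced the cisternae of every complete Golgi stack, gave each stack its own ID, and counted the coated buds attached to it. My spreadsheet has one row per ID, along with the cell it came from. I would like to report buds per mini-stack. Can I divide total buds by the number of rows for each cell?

Yes. Divide each cell's bud total by its number of traced stacks, then summarize those values across cells and independent preparations.

The denominator becomes a concern when people count fluorescent puncta after nocodazole. Two neighboring stacks can appear as a single punctum, and in endothelial cells perhaps half the puncta are such pairs. An average per punctum then exceeds the average per stack by roughly 1.5-fold. In that setting, one estimates the stacks in each object from its length, at about 0.6 μm apiece, and divides by their total.

You traced the cisternae and assigned an ID to each stack, so your stacks are directly resolved. Two lying side by side already occupy two rows. Dividing your answer by 1.5 would make it too low, and assigning counts by length could turn one large stack into two.

How commonly stacks pair is unsettled between labs, and you can check it in your own tomograms if it interests you. Whatever you find, your average stands. State in the methods that stacks were identified individually from their cisternae.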